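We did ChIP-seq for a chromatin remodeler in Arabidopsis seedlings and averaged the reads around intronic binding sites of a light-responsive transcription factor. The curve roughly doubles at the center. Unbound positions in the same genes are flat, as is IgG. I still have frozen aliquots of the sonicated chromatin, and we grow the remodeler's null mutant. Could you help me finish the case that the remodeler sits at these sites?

Sequence those aliquots as input, matching the ChIP's depth and processing. Accessible chromatin tends to shear and be recovered more readily, which can double or triple coverage before any antibody is added. Your unbound positions may lack that property, and IgG may be too sparse to show it.

Plot ChIP and input at both sets of positions, counting deduplicated reads once at their midpoints. For each bin, calculate R = (site ChIP/site input)/(control ChIP/control input), and run Fisher's exact test on those four counts. Shuffle site and control labels repeatedly, keeping each position's ChIP and input together. Tighten your cutoff if clearly more than 1% of shuffled bins reach P < 0.01. Check that a known remodeler target survives normalization.

If R stays near one, report no detectable enrichment beyond input. If it rises, first see whether a dip in input is responsible. Then repeat the ChIP with the same antibody in your null mutant. Signal can exceed input even without the target protein, so the enrichment should vanish there before you claim binding.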